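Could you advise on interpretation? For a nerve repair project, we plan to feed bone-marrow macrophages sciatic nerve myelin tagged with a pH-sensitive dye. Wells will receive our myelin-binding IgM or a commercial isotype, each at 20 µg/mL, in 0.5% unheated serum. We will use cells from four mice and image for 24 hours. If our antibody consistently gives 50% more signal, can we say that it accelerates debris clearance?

Both of your groups receive something, whereas your claim concerns improvement over leaving the cells alone. The distance between two treatments cannot reveal which one moved. If the supposedly neutral one is a brake, the other looks like an accelerator.

Here the possible brake is the commercial isotype. In microglia, control IgM can bring the 24-hour myelin signal below that of vehicle. Were it to remove a third of the signal in your macrophages, a wholly inactive antibody would show exactly your 50% advantage, and might go into nerve injury experiments on false grounds. For your system this is only a suspicion. The microglial evidence is confined to one laboratory's control product, and your cells and myelin both differ.

You can settle it by adding a third group to each plate, containing macrophages, myelin and antibody buffer. Match the buffers and remove any preservative. Treating each mouse as an independent experiment, calculate antibody over vehicle, isotype over vehicle and antibody over isotype, then derive confidence intervals on the log scale and report all three. The second tells you whether your control suppresses uptake. Say that uptake increases only if the first interval is wholly above 1, and that the increase is specific only if the third is too. Should the third pass alone, describe stimulation as unproven.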